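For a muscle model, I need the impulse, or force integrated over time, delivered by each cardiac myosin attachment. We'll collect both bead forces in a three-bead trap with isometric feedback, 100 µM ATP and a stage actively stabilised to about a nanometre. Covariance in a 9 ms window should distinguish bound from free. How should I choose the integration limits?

Stage drift would normally be the first worry, but your stabilisation covers that. What concerns me is totalling one signal between boundaries drawn from another. If the second signal falters midway, the total gets divided, and a background sampled at the false boundary includes part of the quantity you want.

Your boundaries would come from covariance, which can climb for under about 5 ms during feedback although myosin hasn't detached. Each resulting piece is too short, and the early ones also have a loaded baseline subtracted. Both errors shrink the impulse, so your model would inherit feeble crossbridges.

Use covariance to propose events, and then test the spaces between them before discarding or integrating anything. Erase a gap when it spans less than two windows, 18 ms here, and the motor bead's force also fails to settle back to its unbound level. After that, reject events under 18 ms. Integrate each remaining event from its first attachment to its final detachment, using a baseline taken after that detachment, once force has relaxed. Try a 4 ms delay for this, and verify it on your own traces.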